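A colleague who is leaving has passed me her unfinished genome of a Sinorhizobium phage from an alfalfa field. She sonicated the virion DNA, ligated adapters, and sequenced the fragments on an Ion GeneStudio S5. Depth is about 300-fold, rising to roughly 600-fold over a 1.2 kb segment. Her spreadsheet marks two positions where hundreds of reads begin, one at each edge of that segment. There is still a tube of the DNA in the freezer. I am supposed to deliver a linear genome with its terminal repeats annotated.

It would be quick to copy her two positions into the record, but what do they measure? They are the edges of molecules that made it through library preparation and sequencing. If the outermost DNA dropped out along the way, I would still see tidy peaks with coverage steps beside them, all too far in. The two signals cannot vouch for each other, and another chip would not help.

Ion Xpress libraries can leave one end about 75 bp short while getting the other right. That estimate has a narrow basis and no known cause, so I cannot assume it carries over to sonicated DNA on an S5. Nor can I assume her preparation preserved the tips. I need evidence from the frozen DNA itself.

1. I will make sure reads span the contig's join, as expected when two repeats collapse into a circle.
2. I will slide along the genome, dividing average depth in the 100 bp ahead by that in the 100 bp behind. I want a local maximum over 1.8 and then a minimum under 1/1.8, each with one window above 1.8 times the overall average.
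3. I will recount read edges and keep the strongest peak near each transition as provisional.
4. I will order an outward-pointing primer for each side, within the repeat and 150–250 bp from its peak. Both go for run-off Sanger sequencing on unamplified virion DNA, with reads extending well beyond her marks.
5. In each trace, I will look for an extra, untemplated A where the signal falls to about half. One copy has ended there while the other reads on, and the preceding base is the terminus.
6. I will recompute the repeat from those two bases. Even if the first trace agrees with her spreadsheet, I still need the second.

Meanwhile, my draft will call 1.2 kb a likely minimum and both ends approximate. I will leave the coordinates unshifted and note that either end could be roughly 75 bp further out, with no guarantee that this is the limit.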